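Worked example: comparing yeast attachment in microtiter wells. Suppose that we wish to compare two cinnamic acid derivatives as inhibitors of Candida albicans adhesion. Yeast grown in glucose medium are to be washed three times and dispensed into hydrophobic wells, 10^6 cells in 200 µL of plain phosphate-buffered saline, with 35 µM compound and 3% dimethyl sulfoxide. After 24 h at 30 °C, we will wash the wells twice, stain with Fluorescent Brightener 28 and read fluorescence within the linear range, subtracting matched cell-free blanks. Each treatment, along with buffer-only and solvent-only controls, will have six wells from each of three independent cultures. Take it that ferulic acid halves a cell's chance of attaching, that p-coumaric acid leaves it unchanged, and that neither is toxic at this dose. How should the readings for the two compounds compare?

Fluorescent Brightener 28 binds chitin and related polysaccharides in the cell wall. Within the linear range, the blank-corrected signal therefore tracks the amount of yeast left after washing. The cells have been washed free of glucose and placed in buffer without nutrients, so they will divide very little in 24 hours and have little stimulus to form hyphae. Since neither compound is toxic, differences in signal should reflect differences in the number of cells that attached.

We might wonder whether the compounds could disturb the reading themselves, since hydroxycinnamic acids absorb ultraviolet light and ferulic acid fluoresces blue, as the stain does. For this to matter, an appreciable amount would have to remain when the plate is read. Each well starts with only 7 nmol, however, and two washes that each leave roughly a tenth of the liquid would lower the concentration to about 0.35 µM. That is too little to screen the excitation light or compete with brightly stained cell walls, and the matched blanks remove any signal from compound left on the plastic.

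The appropriate reference is the solvent-only control, which shares the 3% dimethyl sulfoxide with both treatments. The buffer-only wells show separately whether the solvent affects attachment. For each culture, we average the six corrected wells per treatment and divide by that culture's solvent-only mean, giving three independent estimates for each compound.

Every well receives the same number of cells, so halving each cell's chance of attaching halves the expected number retained, while an unchanged chance leaves that number as it was. The p-coumaric acid wells should read about 100% of the solvent control and the ferulic acid wells about 50%, so ferulic acid should give roughly half the fluorescence of p-coumaric acid.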